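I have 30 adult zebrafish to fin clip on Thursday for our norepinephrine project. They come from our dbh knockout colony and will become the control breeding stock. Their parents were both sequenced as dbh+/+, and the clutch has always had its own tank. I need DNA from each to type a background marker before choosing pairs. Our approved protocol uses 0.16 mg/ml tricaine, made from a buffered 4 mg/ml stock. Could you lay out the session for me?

The time to depart from your protocol is when a tank might hold adults homozygous for the dbh null allele. Those fish often die after 0.16 mg/ml tricaine, so ungenotyped offspring of two carriers, for example, all get 0.08 mg/ml from the beginning. Your fish have two sequenced wild-type parents and have been housed separately. They are wild type at dbh, so go ahead at 0.16 mg/ml. A weaker bath would only make you wait longer for induction.

1. Set out 30 numbered recovery containers of fresh system water, matching sample tubes and clean instruments. Having these ready keeps each exposure short.
2. Make 250 ml of anesthetic. You need 0.16 × 250/4 = 10 ml of your buffered stock and 240 ml of system water.
3. Net one fish into the bath. It is ready when it has lost its balance and does not react to a gentle tail pinch, while the gill covers keep a regular rhythm. Do not cut a fish that still responds.
4. Take a small piece from the tip of the tail fin and put it in the matching tube.
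5. Get the fish into its recovery container right away. If its breathing stalls, pipette system water gently across the gills. Keep it in view until it swims properly.
6. Clean the instruments before the next fish so that DNA does not carry over.
7. Look in on the whole group later on Thursday and again on Friday morning. Keep them individually identified until the marker results are in.

Once they have healed, pair them as you normally would. The occasional deaths around mating in this line concern homozygous mutants, so these controls need no special breeding arrangements. If any fish recovers poorly, check the dilution, pH and exposure time and speak to your veterinarian, as you would for any stock.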